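What else carries your marker? The protein MPP8 is used to locate the gene-silencing complex HUSH on chromosomes. It also binds there with other partners, so its signal can rise at sites that the complex is leaving.

Similarly, a genetic reporter used to count mouse innate lymphoid cells also labels T cells. Those showing little T cell receptor escape exclusion and swell the count. Both labels cover more than their users intend.

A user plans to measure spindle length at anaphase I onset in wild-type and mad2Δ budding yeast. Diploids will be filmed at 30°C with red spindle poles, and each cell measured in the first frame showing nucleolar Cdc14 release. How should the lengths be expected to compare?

Here too, one label chooses what gets measured in an altered background, so unintended states can lend their properties to the intended one. Cdc14 is the label, and the intruders are cells short of anaphase. For unknown reasons, mad2Δ and mad1Δ, but not mad3Δ, often release it before kinetochores split at metaphase I. Expect immature spindles to drag the mutant's average down, suggesting a false size defect.

Because every cell needs a correct time, we advise replacing the label. Measure at the first frame of abrupt, sustained bulk Rec8-GFP loss, ignoring the pericentromeric remnant. To relate length to growth time, add a kinetochore marker and time prophase exit to splitting, which these mutants lengthen, separately from metaphase, which they shorten.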